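A physiologist would naturally assume that an anaesthetic simply keeps a mouse still while its retina is recorded. In degenerating retina, however, urethane slows the spontaneous rhythm and sharpens its spectral peak, for unknown reasons. The data look excellent, but a filter built from them is tuned wrongly. Any aid to observation that acts on living tissue can reset the baseline, and if all samples receive it, none reveals the change.

**Worked case.**

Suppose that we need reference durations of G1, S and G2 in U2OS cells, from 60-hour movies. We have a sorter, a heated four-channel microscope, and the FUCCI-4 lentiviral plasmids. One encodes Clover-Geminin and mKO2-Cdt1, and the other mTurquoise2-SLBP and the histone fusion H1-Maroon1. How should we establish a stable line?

The histone fusion would accompany every measurement, as the anaesthetic does, and the rhythm at risk is the cell cycle. The analogy gives no direction, but limited evidence shows that stable H1-Maroon1 can impair U2OS proliferation, possibly by disturbing chromatin. Reference times could therefore come out too long. Whereas the mouse needs a substitute anaesthetic, we need no substitute marker, because the other three distinguish G1, S and G2.

Before packaging, confirm the EcoRI sites, excise H1-Maroon1, religate and sequence. Since the remaining colours oscillate, add neomycin resistance to the SLBP vector and hygromycin resistance to its partner. Transduce with both, and select for four to seven days, starting near 200 µg/mL G418 and 150 µg/mL hygromycin. Sort along the cycling trajectory, excluding the Geminin-low cells brightest for Cdt1 and SLBP, which are often quiescent or senescent. Then compare growth with parental cells.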